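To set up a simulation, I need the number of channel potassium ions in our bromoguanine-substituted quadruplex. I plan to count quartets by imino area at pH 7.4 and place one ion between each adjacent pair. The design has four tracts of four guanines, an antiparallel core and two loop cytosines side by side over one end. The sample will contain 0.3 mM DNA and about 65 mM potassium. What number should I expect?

You needn't fear too little potassium to fill the channel, since it exceeds the DNA about two hundredfold. What concerns me is that you will infer the number of layers from their signals, with one layer pressed against a possible proton acceptor. Each time such an acceptor changes state, it shifts the frequencies of the nuclei around it. Jumps on a microsecond-to-millisecond timescale can leave their peaks indistinguishable from baseline.

Your two cytosines are the acceptor, because they bind a proton more readily as a pair than alone. If the design folds as intended, it has four quartets and three ion sites, yet you may well measure twelve iminos. You would then build three quartets with two ions, and simulate the wrong molecule.

Two C•C pairs stacked on this sort of core can make the adjacent quartet's iminos disappear completely from roughly pH 6.5 to a little above 8, and a single pair might do likewise. Protonation exchange is the probable explanation, and the range may vary with the fold. Even at −10 °C the loop may still be moving too fast for cooling to help.

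Fold once, then collect spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 with no further annealing. Where the iminos are strongest, probably below pH 6, calculate A/(4a), with A the conformer's total Hoogsteen imino area and a its average resolved one-proton area. Use areas because the four recovered protons may share one peak. If you get four, and the aromatic signals show the same fold and proportions throughout, put three ions in your pH 7.4 model.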